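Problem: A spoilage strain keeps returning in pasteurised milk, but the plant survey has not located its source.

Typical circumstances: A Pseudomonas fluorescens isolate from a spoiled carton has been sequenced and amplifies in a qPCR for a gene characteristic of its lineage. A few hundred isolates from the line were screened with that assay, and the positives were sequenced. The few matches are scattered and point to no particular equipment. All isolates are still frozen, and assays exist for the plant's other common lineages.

Treat every negative isolate as a candidate until it tests clearly positive for a different lineage, and sequence those that never do. Members of one clone can differ by deletion of the marker gene and very little else. The carton isolate shows that the assay works, but the population in a valve or filler may still include relatives that it cannot detect.

If you can afford to sequence all the negatives, do so and skip the extra assays. Otherwise, proceed as follows.

1. List the lineages recorded at the plant, or those common in dairies if records are poor. Inspect available genomes for loss of the marker.
2. Establish your own Ct cutoffs with known positives and negatives at similar DNA concentrations. Each belongs just above the early cluster of true positives. Leave intermediate signals unassigned, or a cross-reaction may eliminate the isolate you need.
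3. Retain the clear positives from the target assay.
4. Screen the rest for one other lineage at a time, beginning with the most frequent. Remove only unambiguous positives. Expect less benefit if the plant has many lineages that your assays do not cover.
5. Check the species of the remaining isolates and allocate sequencing to them first.
6. Use the other slots for target positives from different places and dates, and for a few removed isolates to confirm their assignments. On a tight budget, sample both candidate groups and record unsequenced candidates as unresolved.
7. Identify matches by whole-genome distance to the carton isolate, with or without the marker.

To confirm the diagnosis, calculate the missed fraction, Uf/(P + Uf), from the number of target positives (P), the number unassigned (U), and the share of sequenced unassigned isolates in the target lineage (f). Look for the marker in the missed isolates' reads, since assemblies may omit it. Absence indicates gene loss, whereas presence points to PCR failure. Evidence for heavy loss comes from one Listeria marker, so rely on your own estimate. If it is near zero, widen the swabbing.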